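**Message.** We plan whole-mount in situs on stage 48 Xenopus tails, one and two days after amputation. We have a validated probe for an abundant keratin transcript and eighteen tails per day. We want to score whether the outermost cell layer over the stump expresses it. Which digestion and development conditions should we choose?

**Reply.** Healed tails bring permeability to mind, because anything behind a seal can stain poorly and be declared absent. Once wound epithelium covers the notochord, routine conditions can miss real expression inside it. Studies of that tissue need longer protease treatment, longer washes and about a day of development.

Your notochords may well be understained too. To change your answer, though, the seal would have to lie between the solution and the cells being scored. Your cells form the outside of that seal and are bathed directly in probe. Nothing missed beneath them affects whether they are positive.

Choose a standard whole-mount protocol for epidermal transcripts, with its usual brief digestion and washes. Develop until the surface signal is clear against the sense control, then stop and score the outer layer.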